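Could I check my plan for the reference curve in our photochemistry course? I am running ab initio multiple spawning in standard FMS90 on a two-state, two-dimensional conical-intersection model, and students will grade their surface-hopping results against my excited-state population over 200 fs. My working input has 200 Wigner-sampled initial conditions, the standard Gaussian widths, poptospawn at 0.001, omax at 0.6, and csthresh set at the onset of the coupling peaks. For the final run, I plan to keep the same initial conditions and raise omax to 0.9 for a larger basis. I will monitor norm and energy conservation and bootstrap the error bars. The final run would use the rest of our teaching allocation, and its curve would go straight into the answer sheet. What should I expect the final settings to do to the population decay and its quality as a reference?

Your expectation of a larger basis rests on omax being a ceiling on the overlap between a proposed child and functions already present. In that role, raising it admits more nearly redundant Gaussians. They add cost and can make the overlap matrix poorly conditioned, without necessarily covering much new phase space.

But a child must also overlap its parent well enough to receive population, and I would not assume that FMS90 keeps those two tests independent. If your build uses omax for that minimum as well, 0.9 makes spawning harder. A child has its momentum adjusted to conserve energy, so its overlap with the parent falls as the gap grows. Spawns accepted at 0.6 would then be rejected unless they occurred very near the intersection. You would get a smaller basis and an artificially slow decay, with too much population left upstairs. I cannot confirm that wiring from your input, but I consider it a serious risk.

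Your other settings give little cause for concern. A poptospawn of 0.001 excludes only weakly populated parents, and csthresh should catch the coupling regions. Neither rescues a child rejected on overlap, however. Reusing the 200 initial conditions usefully removes sampling as an explanation for any change in the curve.

Your diagnostics would not tell you whether that change was an improvement. A run that never spawns can conserve norm and energy beautifully, and bootstrapping measures scatter among initial conditions while leaving their shared bias untouched. Even with ample spawning, treating initial conditions independently and approximating the coupling integrals leaves errors that omax cannot remove. A student could then lose marks for being closer to the truth than your answer sheet.

So I would not expect 0.9 to give a better reference, and I would not spend the allocation on it. With two states and two dimensions, you can propagate the wavepacket on a grid in the diabatic representation, probably in minutes on a laptop. I am confident that is the better curve to grade against. Use the wavepacket your Wigner sample represents, converted to the same adiabatic populations the students report, and confirm that refining the grid and time step leaves the result unchanged.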